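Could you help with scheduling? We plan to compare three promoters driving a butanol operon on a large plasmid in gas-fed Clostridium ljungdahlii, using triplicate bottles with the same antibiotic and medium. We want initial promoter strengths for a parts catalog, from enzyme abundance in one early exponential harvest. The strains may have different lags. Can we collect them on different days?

A lone early sample can mislead when it stands in for later performance, since cultures that agree at first may part ways. In choosing a production strain, that matters: plasmid-borne enzyme levels can sink by stationary phase despite selection, for unknown reasons, so a single harvest belongs at the start of the plateau.

Your catalog, however, reports initial strength. Expression may well fade in these bottles afterwards, but that cannot change what it was at the start. Early exponential phase is the right time, and you need no late sample.

So yes, collect on different days, taking each culture at the same early exponential density. Chill it, pellet at 4,000 × g for 10 minutes at 4 °C, and hold the pellets at −80 °C until all nine can be processed together.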